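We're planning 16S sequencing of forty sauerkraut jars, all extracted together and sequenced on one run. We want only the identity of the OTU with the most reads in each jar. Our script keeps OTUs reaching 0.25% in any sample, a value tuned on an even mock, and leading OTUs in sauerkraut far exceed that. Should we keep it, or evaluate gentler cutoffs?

Batch effects are the usual worry, but you have one extraction batch and one run.

More interesting is that a standard set by easy cases will judge harder ones, which tends to discard good material. Purity limits do this when they reject root DNA that would amplify perfectly well. Your cutoff may likewise erase real, rare bacteria, and would then understate richness.

To change your answer, though, it would have to remove a jar's leading OTU or reorder the survivors. The leader sits far above 0.25%, and deleting minor OTUs cannot change which has the most reads. Keep your script as it is, and report the top OTU for each jar.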